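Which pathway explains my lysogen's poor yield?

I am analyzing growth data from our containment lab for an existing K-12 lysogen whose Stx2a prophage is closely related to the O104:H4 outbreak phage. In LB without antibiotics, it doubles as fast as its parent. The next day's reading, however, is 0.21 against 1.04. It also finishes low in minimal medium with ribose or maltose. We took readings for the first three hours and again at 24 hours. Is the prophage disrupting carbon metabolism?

Your LB culture most likely grew well and then lysed while nobody was reading it. With this group of phages, a normal exponential phase can be followed by a drop soon after stationary phase starts, leaving about a tenth to three tenths of the parent's OD. Yours is in that range. Spontaneous induction is often dismissed as too rare to affect turbidity, but here it is the likely explanation.

A metabolic defect could exist as well, and you can separate the two.

First, fill in the gap with replicated 24-hour curves. Extract the doubling time, peak, final OD and fraction lost, which is 1 − final/peak. Poor growth gives a slow rise or low plateau, whereas a crash gives a rise and a fall.

Second, quantify a phage gene and a chromosomal gene by qPCR in the exponential starter and the final unspun culture. Take ΔCt = Ct(phage) − Ct(chromosome) and ΔΔCt = ΔCt(final) − ΔCt(starter). The ratio has risen by 2^(−ΔΔCt). Falling OD with a rise of orders of magnitude points to induction.

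Third, repeat this in every medium, adding glucose minimal medium for comparison. Amplification can be enormous in LB, absent on glucose and intermediate on other carbon sources. Yield defects that do not track the copy increases support a separate metabolic cost. If LB carryover gives two growth phases, fit the second.

Finally, check surviving colonies for the prophage by PCR, and count viable cells across the decline to confirm death.

Describe the result as consistent with induction, because endpoint qPCR is semi-quantitative and the trigger is unknown. The pattern is documented only for a couple of related phages in one host. Uninduced 933W lysogens can release no detectable phage, so any other Stx2a strain needs its own pilot curve and uninduced titer.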